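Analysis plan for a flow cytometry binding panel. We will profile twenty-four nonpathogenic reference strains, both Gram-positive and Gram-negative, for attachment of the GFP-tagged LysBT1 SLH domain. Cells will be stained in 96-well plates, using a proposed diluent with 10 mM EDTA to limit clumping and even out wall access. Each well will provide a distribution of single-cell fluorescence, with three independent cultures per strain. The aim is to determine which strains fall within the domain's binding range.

Every strain will be measured both with and without EDTA. By microscopy, this probe labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus but does not label them in 10 mM EDTA. A cytometer also reads probe retained on cells, so we expect the proposed diluent to produce the same false negatives. Collecting more events would not correct them.

1. Each exponential-phase culture will be washed and dispensed into paired wells, regardless of whether binding is expected. Both will contain 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, and one will also contain 10 mM EDTA.

2. Plates will be held at 37°C for one hour and the cells washed twice. Wash and resuspension buffers for untreated wells will be free of EDTA.

3. Each strain will have tag-only wells in both conditions, and each plate will carry the native host. Detector settings will remain fixed. Clumps will be limited by mixing and singlet gating, and cell integrity will be checked under a microscope.

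4. A condition will count as labeled when its median fluorescence consistently exceeds the range of its matching tag-only controls. Plates on which the host fails to label will be repeated.

5. Strains positive only in untreated wells will be reported as showing EDTA-sensitive binding, and those positive only in treated wells as showing treatment-dependent binding. Two positives will mean that either condition detects binding. Two negatives will mean no detectable binding.

6. Unexpected positives will be restained with 0.16 µM R240A probe, a binding-site mutant that fails to label the host. A lost signal will support binding through that site, while a retained signal will be flagged as possibly nonspecific.

We will infer no mechanism from a difference between wells, as ligand removal and a need for divalent cations both remain possible. The reported range will include every strain labeled in either condition, with that condition stated.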